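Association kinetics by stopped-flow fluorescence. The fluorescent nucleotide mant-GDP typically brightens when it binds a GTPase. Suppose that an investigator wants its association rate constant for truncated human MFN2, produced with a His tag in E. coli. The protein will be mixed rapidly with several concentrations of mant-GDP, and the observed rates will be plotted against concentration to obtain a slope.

Ordinarily one would purify in 400 mM salt and 5 mM MgCl₂, but MFN2 then remains mostly dimerized and retains cellular nucleotide. At occupied sites, the signal reports slow exchange instead of association. Empty the protein first by leaving out magnesium and using 1 M NaCl from lysis through Ni-NTA elution, then 800 mM during overnight dialysis. Supply 5 mM MgCl₂ and 150 mM KCl only at gel filtration. Since support comes from one truncation and its mutants, confirm vacant sites by HPLC after denaturation, and monomers by light scattering.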